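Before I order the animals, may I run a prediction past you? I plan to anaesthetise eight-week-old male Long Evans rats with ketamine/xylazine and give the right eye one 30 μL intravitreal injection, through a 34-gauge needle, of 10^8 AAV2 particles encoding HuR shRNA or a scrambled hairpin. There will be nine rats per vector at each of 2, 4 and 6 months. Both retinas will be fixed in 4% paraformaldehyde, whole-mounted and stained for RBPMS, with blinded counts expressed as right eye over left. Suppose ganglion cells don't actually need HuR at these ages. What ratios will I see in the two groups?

If HuR is dispensable, I'd expect the two vectors to behave alike, but ratios near one also require a harmless injection. A rat's lens fills much of its eye, leaving only a few tens of microlitres of vitreous, roughly 50 at most, and usual injections are 2 to 5 μL. Adding 30 μL means forcing in something approaching the whole vitreous volume. Pressure would probably rise enough to stop retinal perfusion until fluid escaped, with reflux and possible retinal detachment or lens injury. A fine needle doesn't solve that. Ganglion cells lost this way won't return, and dividing by an untouched left eye leaves the damage in the ratio. Reflux would also make the retained dose unpredictable.

I also consider toxicity from AAV or months of hairpin expression, which can overload microRNA processing. That is mainly a high-dose problem, and 10^8 particles is modest for a rat eye. It should be small beside the mechanical injury, with weak transduction the likelier consequence of this dose.

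As written, I predict ratios below one in both groups, similar on average and widely scattered, with loss already present at two months and persisting at four and six. I can't give a reliable magnitude, since eyes that leak immediately may be partly spared while others are badly damaged. Before ordering, check whether 30 μL was meant to be 3 μL. I would deliver the dose in about 3 μL and confirm knockdown in a small pilot. At that volume, both groups should stay near one if HuR isn't needed.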